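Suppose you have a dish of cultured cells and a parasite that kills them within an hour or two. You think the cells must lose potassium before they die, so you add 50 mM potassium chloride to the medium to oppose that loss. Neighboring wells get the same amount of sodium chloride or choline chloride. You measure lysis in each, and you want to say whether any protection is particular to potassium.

One dose may not tell you. At 50 mM, sodium and choline chloride can themselves prevent most killing by amoebae, and salts near full protection look alike however much their potencies differ. So run each in doublings from about 1.5 to 50 mM, taking killing without added salt as 100%. Find the concentration that halves killing, the IC50, and divide each control's value by that of KCl. Ratios reliably above one support selectivity, provided potassium sulfate, matched for potassium, behaves like KCl. Few systems have been examined, so let your own curves show whether the controls are inert.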